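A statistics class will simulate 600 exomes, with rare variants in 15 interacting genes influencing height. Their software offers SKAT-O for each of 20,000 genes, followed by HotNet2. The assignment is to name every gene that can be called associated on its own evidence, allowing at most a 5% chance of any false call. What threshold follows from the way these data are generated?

Begin with a gene that has no effect. Its variants are unrelated to height, so a calibrated test gives it a p-value below t with probability t. Among m genes, nearly all null, the chance of at least one false call is at most m × t, whether or not the tests are independent.

Requiring m × t ≤ 0.05 gives t = 0.05/20,000 = 2.5 × 10⁻⁶, the ordinary Bonferroni threshold.

Causal genes will have few carriers, and many will miss this bar. Such losses become a reason to relax the cutoff when one is choosing input for HotNet2, where a strict shortlist lowers sensitivity or falls short of the 20 genes needed to run.

Here, each gene must be called on its own evidence, so no network input is being chosen. Accepting the top 20 would name 20 genes even if none affected height, which plainly breaks the error requirement. The students should use the standard correction and name only genes with p < 2.5 × 10⁻⁶.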